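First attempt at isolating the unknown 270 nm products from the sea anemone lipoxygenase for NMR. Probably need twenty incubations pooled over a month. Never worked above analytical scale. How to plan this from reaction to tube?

I'd aim for 100 to 200 µg of each product for proton and COSY spectra on a cryoprobe, or nearer 1 mg for comfortable HMBC, purifying each batch immediately so crude extract never sits for a month.

First comes one pilot to measure yield and test a week's storage. Assuming a conjugated triene, an absorbance of 1 is roughly 8 µg/mL, and I should budget for losing half. I'll also confirm that the peaks appear without methanol, since a leukotriene A type epoxide may survive extraction and slowly react with it. This enzyme may not make one, but an equal pair of methoxy artifacts growing in a methanol aliquot and absent in acetonitrile would suggest it does.

I'll scale by volume, starting with 100 mL of oxygenated buffer and 50 to 100 µM substrate, and follow the absorbance at 270 nm. At the plateau, I'll chill, acidify to pH 4, extract promptly with peroxide-free ether and wash to neutrality. Hydroperoxides get reduced with triphenylphosphine. If the pilot suggests an epoxide, I'll need rapid, cold extraction without acid instead, and acid-free HPLC eluents.

Each batch then goes through semipreparative C18, normally in acetonitrile/water with 0.01% acetic acid. Fractions get extracted, washed and stored in dry acetonitrile under argon in amber glass at −80 °C, and pooled only after rechecking. Stubborn isomers may separate on silica as methyl esters.

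After a final purification, I'll evaporate twice from deuterated benzene, which avoids chloroform's acidity, and load about 180 µL into a 3 mm tube. NMR time needs booking beforehand, with a few micrograms reserved for MS.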